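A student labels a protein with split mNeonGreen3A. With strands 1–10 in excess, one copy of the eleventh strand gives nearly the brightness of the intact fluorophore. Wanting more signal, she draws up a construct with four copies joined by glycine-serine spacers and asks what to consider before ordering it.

Question 1. What should she expect from this design?

Answer: She will gain little over one copy. Structure prediction suggests, without proving it, that native repeats stick together and become unavailable.

Question 2. What should she change?

Answer: She should remove every repeat's final aspartate and two methionines, keep the spacers, and try one or two added terminal aspartates, with or without tyrosine at position 12.

Question 3. How should she choose a variant?

Answer: She should compare expression-normalized brightness as arrays beside the native array, because single tags can conceal the defect.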